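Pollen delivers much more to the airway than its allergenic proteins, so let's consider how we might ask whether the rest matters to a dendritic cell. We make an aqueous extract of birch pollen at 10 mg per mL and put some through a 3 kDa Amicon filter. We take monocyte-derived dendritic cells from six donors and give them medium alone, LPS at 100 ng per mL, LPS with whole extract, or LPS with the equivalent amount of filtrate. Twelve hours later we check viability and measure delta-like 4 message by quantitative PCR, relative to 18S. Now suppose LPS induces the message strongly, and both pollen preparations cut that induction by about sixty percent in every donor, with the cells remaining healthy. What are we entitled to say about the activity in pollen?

Consider what your dendritic cell encounters. It detects LPS within minutes and begins its maturation programme over the following hours, while bathed in either everything soluble from pollen or just what crossed the membrane. At twelve hours it is healthy and has about forty percent of the usual induction of delta-like 4 message, whichever preparation it received.

Could it still be seeing the major allergen, Bet v 1, in the filtrate? Cutoffs are nominal, but this is a folded protein of about 17 kDa, nearly six times the rating, so an intact membrane should pass only traces. For those traces to match whole extract, the protein would have to remain maximally active after losing perhaps ninety-nine percent or more of its concentration, as a rough estimate. Equal inhibition at equivalent doses is much more naturally explained by something that passes freely. Small peptides could pass, so you cannot yet call the activity non-peptide.

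Could the cell simply be too stressed to respond? Its preserved viability argues against toxicity large enough to remove sixty percent of the response, and normalising to 18S accounts for differences in RNA recovery. It might be responding on a shifted timetable, which is a reason to state the time point, but the reduction at twelve hours would still be real.

You are entitled to say that birch pollen releases a water-extractable, low-molecular-weight activity, nominally below 3 kDa, that suppresses LPS-induced delta-like 4 mRNA in these cells at twelve hours. The filtrate is sufficient to reproduce the effect of whole extract at this dose, so intact allergenic proteins are very unlikely to be required. The identity of the molecule or molecules, and any consequences for surface protein or T-cell polarisation, are the next questions.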